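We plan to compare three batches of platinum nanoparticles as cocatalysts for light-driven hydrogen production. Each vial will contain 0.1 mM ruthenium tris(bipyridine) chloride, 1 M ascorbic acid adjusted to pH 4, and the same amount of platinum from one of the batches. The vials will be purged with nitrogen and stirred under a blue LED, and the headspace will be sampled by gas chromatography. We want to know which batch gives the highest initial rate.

The analysis depends on the sensitiser being in its working form in the reaction mixture. That needs special attention when a dye is active as aggregates. One cationic distyrylanthracene iodide, for example, remains dissolved at 0.1 mM in 1 M ascorbic acid and gives no detectable hydrogen with platinum, whereas adding 25 mM sodium iodide assembles it and starts production.

Our sensitiser is ruthenium tris(bipyridine), which absorbs light and transfers electrons as individual dissolved complexes. A clear orange solution is its normal working state, so the mixtures need no assembly step.

We will prepare three independent vials per platinum batch from common sensitiser and donor stocks, and rotate their positions under the LED. Controls will omit light, sensitiser or platinum in turn. Peak areas will be converted to moles of hydrogen using gas standards, with a correction for gas removed during sampling. We will fit a slope to the early linear portion of each time course and report each batch's mean with a confidence interval.

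We will run the solutions as formulated and rank the batches by those slopes.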